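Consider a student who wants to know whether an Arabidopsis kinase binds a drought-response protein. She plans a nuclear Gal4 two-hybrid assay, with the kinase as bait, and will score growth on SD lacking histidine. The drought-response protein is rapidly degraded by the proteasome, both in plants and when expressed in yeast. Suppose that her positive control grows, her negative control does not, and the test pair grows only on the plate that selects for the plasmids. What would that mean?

**1. Would this show that the proteins do not bind?**

No. Growth assays can miss rapidly degraded partners. In the split-ubiquitin system, yeast Tco89 and Rts3 give no signal on ordinary plates but give one with MG-132, DMSO and SDS, probably because Rts3 is stabilized. Her Gal4 assay may share that risk, and she needs to check whether the recipe carries over.

**2. How should she check?**

She should add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to selective and growth-control agar. She should spot the pair and control preys on these plates, plain plates and plates with only DMSO and SDS, score after three days at 30°C, and immunoblot both fusions.

**3. Which outcome would change her interpretation?**

Pair-specific growth confined to the full mixture, with more prey protein, supports masking by degradation. Growth with the two additives alone implicates them, and selective growth of the negative control indicates background. Without a rise in prey, growth suggests another drug effect and a blank tells her nothing. She should run this comparison before reporting a negative.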